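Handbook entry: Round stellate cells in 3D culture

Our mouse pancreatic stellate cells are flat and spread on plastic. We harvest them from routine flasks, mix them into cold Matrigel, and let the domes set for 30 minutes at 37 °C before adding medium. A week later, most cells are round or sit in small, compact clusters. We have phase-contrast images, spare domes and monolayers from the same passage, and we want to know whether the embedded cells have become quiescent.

Round cells arise when a matrix offers too little resistance to pull against, when it confines them, or when they are dying. Death is a particular concern in gels such as GelMA cured with the photoinitiator LAP and 405 nm light, where the crosslinking radicals probably injure stellate cells. That setting calls for two hours in 5 mM N-acetylcysteine, washed out before harvest.

These domes set by warming, which involves no radical crosslinking. The pretreatment is unnecessary, and rounding fits the familiar shift toward quiescence in soft basement membrane matrix. Confirm it in the usual way.

1. Keep the embedding procedure as it is. Match the medium and feeding schedule between domes and monolayers, because serum also influences activation.
2. Run the routine live/dead stain on a spare dome, imaging through its depth. Shape alone cannot establish viability in any culture.
3. Extract RNA from domes and monolayers on the same day. The monolayers provide the activated reference.
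4. Measure Acta2, Ctgf, Il6 and Lif against stable reference genes. The first two track the myofibroblastic state, while the last two reveal inflammatory activation, which can occur even when Acta2 is low.
5. Stain another dome and a monolayer for neutral lipid, since quiescent stellate cells store cytoplasmic lipid droplets.
6. Repeat with independent cell preparations, because domes cast from one suspension are only technical replicates.
7. Report a quiescent-like state if the cells are alive, regain droplets, and lower Acta2 and Ctgf without raising Il6 or Lif. If the markers disagree, describe them individually, since the population may be mixed.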